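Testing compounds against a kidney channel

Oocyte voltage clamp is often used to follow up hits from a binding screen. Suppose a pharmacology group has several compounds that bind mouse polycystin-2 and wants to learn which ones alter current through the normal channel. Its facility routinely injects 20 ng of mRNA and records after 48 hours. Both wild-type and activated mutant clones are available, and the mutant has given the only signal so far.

Move the recording to day 7 and inject about 90 ng of wild-type mRNA. Raising the dose alone is insufficient, because current may remain undetectable at days 3–5. Apply compounds once the signal clearly exceeds that of age-matched, water-injected oocytes.

An activated mutant is a risky shortcut. F604P can respond to polycystin-1 in the opposite direction from wild type, so its drug responses cannot be assumed to transfer either.

Support for this schedule is limited to one laboratory. Verify it for the mouse clone by comparing days 5 and 7.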